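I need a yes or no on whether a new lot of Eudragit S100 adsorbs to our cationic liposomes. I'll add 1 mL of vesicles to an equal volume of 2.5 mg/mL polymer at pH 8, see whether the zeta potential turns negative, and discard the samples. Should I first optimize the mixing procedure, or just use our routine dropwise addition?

Dripping particles into something that reverses their charge lets the two signs coexist, which invites sticking. With S100, vesicles coated early probably bind the bare ones that follow, and different slow rates can all give similarly enlarged particles. Anyone seeking a small, uniform product would need to try very rapid addition.

For that to mislead you, though, clustering would have to change your readout. You are asking only about the sign of the charge, and coated vesicles are negative whether single or clustered. Zeta potential hardly shifts with addition rate even when size does, and your samples have no later use.

Use the routine dropwise method. Measure uncoated and treated vesicles in the same buffer, and take a clear change from positive to negative as your yes.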